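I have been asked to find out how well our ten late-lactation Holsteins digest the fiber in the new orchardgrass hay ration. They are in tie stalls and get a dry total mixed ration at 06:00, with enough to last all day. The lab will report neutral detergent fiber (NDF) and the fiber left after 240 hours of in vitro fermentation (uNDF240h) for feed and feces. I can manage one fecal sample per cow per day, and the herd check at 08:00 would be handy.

The herd check falls two hours after feeding, and that worries me. On a dry basis, my calculation will be:

NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Fecal uNDF240h rises and falls through the day, proportionally more than fecal NDF does. With our feeding routine, it tends to be lowest in the first four hours and near its peak around hour 12. An 08:00 sample would therefore make this hay look less digestible than it is, perhaps by one to three points. That figure is too rough to add back afterward. Having ten cows won't save me, since I would catch them all in the same trough.

I'll book 14:00, eight hours after feeding, for three days. If I get a helper, we can instead average samples from 18:00 and the next 06:00 delivery.

These timings rest on limited evidence, so I'll also pool round-the-clock samples from several cows. If their 14:00 results consistently fall on one side of their composites, I'll move the visit.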